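Can a standard heating step spoil the sample it is meant to prepare? In one method for mapping DNA methylation, strands are separated at 85 °C. Long fragments yield less usable material this way than with a cooler recipe containing more formamide, probably because a single heat-induced break stops a strand from being copied.

Nearly all of a substance can thus remain in the tube while the property that matters is lost.

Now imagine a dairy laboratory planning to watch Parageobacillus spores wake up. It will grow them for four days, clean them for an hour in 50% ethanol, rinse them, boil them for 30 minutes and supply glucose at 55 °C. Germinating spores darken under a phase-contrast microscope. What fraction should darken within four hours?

Again, routine heat comes before a test of function, and the most delicate necessary part sets the limit. The spore corresponds to the DNA, and its response to sugar to the strand's ability to be copied. We should suspect a low count, easily mistaken for a strain that ignores glucose.

Analogy cannot supply the number, or reveal that the cleanup matters. For these spores, expect 5% or less. Ethanol alone activates them, as does boiling alone, but ethanol followed by boiling all but eliminates the response, for reasons still unproven.

Nor can we borrow the sequencer's remedy, since milder heating has not been shown to help. The laboratory should pick one activation: ethanol followed by four water washes, or water washing followed by 30 minutes at 100 °C and cooling on ice.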